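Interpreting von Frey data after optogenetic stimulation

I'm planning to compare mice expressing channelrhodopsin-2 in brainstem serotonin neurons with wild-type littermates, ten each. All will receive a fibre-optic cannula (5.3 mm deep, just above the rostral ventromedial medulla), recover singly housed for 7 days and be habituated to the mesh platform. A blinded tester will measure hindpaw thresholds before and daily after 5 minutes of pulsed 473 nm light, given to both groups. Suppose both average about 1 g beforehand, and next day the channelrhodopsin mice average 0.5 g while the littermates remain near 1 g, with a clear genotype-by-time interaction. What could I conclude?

What does a von Frey threshold respond to? It measures the force that triggers withdrawal, so I need to consider anything that could sensitise that reflex. My first thought is the cannula, since injury or inflammation beside a pain-modulating region could shift thresholds by itself. But both genotypes have the same surgery and housing, and both start at about 1 g after recovery. To explain the result, inflammation would have to halve thresholds in only one genotype, just after illumination. That seems very unlikely.

I also wonder about heating, as the power isn't given. The littermates receive the same light, though, and stay near 1 g, so neither light alone nor repeated testing accounts for the fall. If channelrhodopsin activation did nothing, I would expect the groups to move together, whether they stayed flat or drifted down. The interaction shows that they don't.

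I would therefore conclude that optogenetic activation of serotonin neurons in the rostral ventromedial medulla region produces mechanical hypersensitivity that is present a day later, with thresholds roughly halved. The later daily measurements will show how long it lasts. Whether serotonin itself, rather than a co-transmitter, carries the effect is a separate question for an antagonist experiment.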